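To find where a nerve's peptide-containing axons originate, physiologists tie the nerve and stain both sides. In the sea slug Aplysia, transport speeds suggest that one day should suffice, yet staining can look unchanged then. By three days it fades on the side cut off from the cell bodies, probably through degeneration.

In general, a waiting time suited to a fast process makes a slow one appear absent. The following case applies this to living cells.

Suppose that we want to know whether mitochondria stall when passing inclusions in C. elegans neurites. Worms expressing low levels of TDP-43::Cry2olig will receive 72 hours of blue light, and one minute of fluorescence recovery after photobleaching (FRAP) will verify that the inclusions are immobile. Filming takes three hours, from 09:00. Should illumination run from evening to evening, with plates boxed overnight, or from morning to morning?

The first schedule trusts a minute of stillness to vouch for a whole night. Like the day-old ligature, FRAP can show nothing while slow change is under way: with a six-hour half-life, only about 0.2% of the material leaves per minute. We might film largely cleared neurites and conclude that inclusions obstruct nothing. Here, however, the slow change destroys what we need, so we must work ahead of it.

Choose the morning finish. These inclusions can remain immobile after six hours of darkness, yet dissolve at about twelve, with fluorescence eventually becoming mainly nuclear. Results vary between laboratories, so count inclusions in separate cohorts at 0, 1, 6, 12, 16 and 24 hours, against unilluminated controls. Until that curve exists, begin filming at lights-off, finish within six hours, and image siblings to confirm that inclusions remain.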